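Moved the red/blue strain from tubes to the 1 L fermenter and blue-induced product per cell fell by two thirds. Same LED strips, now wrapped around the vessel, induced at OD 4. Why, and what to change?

Most likely the cells are getting too little light. At OD 4, blue light is largely scattered and absorbed within the outer centimetre or so, and your vessel is around ten centimetres across. Rich medium absorbs blue too, so cells spend most of their time in near darkness.

- Fix the light first by inducing at OD 0.5 to 1, running the strips continuously and putting reflective foil behind them. Add brighter LEDs if needed, watching the temperature, and use a pale defined medium if you can.
- Oxygen limitation comes next, especially if your product is a fluorescent protein. Hold dissolved oxygen above 30%, since faster stirring also brings cells to the lit wall more often.
- Late induction may catch cells running out of nutrients or losing plasmid. Feed them, hold pH near 7, and compare colony counts with and without antibiotic.

To tell these apart, take a sample at induction and light it in your old tube setup, both undiluted and diluted to your usual OD in fresh medium. If the undiluted tube recovers, the vessel is at fault, and normal dissolved oxygen points to light. If only the diluted one recovers, blame density or spent medium. If neither does, check the plasmids.

If you must induce at high density, use an immersed light or an illuminated recirculation loop a few millimetres deep.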